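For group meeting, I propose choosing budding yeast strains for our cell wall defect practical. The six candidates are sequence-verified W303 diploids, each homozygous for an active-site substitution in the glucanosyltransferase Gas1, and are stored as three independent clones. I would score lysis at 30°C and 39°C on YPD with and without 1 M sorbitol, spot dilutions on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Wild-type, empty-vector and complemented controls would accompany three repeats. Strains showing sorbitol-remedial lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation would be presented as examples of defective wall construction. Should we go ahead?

Gas1 remodels β-1,3-glucan, so losing its activity should weaken the wall, increase dependence on glucan synthesis and switch on Mpk1. Our three readouts follow sensibly from that. Could the background produce them by itself? W303 usually carries a defective SSD1 allele, and 39°C is within a degree or two of its limit, so some wild-type lysis is quite possible. But we score the wild type alongside, and 30°C gives us a gentler comparison. Heat also activates Mpk1, though ordinary log-phase cultures at 30°C should leave room to see a severalfold rise, with total Mpk1 accounting for changes in abundance.

We might worry about plasmid loss on YPD. Assuming a centromeric vector lost at one or two percent per division, some two-thirds to four-fifths of cells would still carry it after twenty generations, and more if rescued cells grow faster. Complementation should remain obvious. Suppressors or stray mutations are plausible in sick strains, but they are unlikely to give the same misleading pattern in three independent clones and also respond to restored GAS1.

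A substitution might misfold the protein as well as stop catalysis. That would matter if we were assigning roles to residues, but either route gives us defective wall construction, which is all we intend to claim. Some alleles may be too mild to meet every criterion, and we cannot say in advance how many. Tenfold spot dilutions will tend to miss subtle differences, but so would a class of students, and we need only one or two convincing strains from six. Eighteen clones plus controls fit on a few plates per condition and two or three gels per repeat, so the effort is proportionate.

We should go ahead as proposed and teach with the strains that show all three phenotypes reproducibly and are rescued by complementation.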